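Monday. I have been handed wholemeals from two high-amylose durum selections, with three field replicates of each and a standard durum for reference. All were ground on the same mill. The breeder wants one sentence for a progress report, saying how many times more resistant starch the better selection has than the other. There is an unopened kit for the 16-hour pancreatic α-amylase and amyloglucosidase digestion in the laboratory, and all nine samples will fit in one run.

A quick answer from that single run would present the ratio as a property of the wheats, when it may partly belong to the enzyme bottle. Swapping only the α-amylase lot can double a wheat wholemeal's value, and the shift need not be equal in my two selections, so dividing will not necessarily cancel it. A lead approaching twofold could all but vanish with another lot. Kit controls would not warn me, and neither would purified starch, since both stay nearly constant.

So I need a second lot before I write that sentence. I will record both lot numbers and run all nine samples side by side with each, holding other reagents fixed and correcting to dry weight. Stored normal and high-amylose reference wholemeals will go in every run with the kit controls.

Then I will calculate the ratio and its interval separately for each lot. If they agree, I can quote it. Otherwise the breeder gets both, with only the conclusion they share. Little is known about how often lots differ, and I could not say which was right.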